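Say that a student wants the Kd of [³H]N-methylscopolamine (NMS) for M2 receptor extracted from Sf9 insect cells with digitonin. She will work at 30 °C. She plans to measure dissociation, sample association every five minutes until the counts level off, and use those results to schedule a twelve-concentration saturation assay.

**1. What is the usual way to choose the time, and why does it fail here?**

One normally waits five dissociation half-lives or stops when association flattens. The first assumes one-step binding, which does not describe this preparation, despite its single-exponential dissociation. The second mistakes a peak at about 20 minutes for the endpoint. Binding falls markedly afterward, so she would overestimate its final level.

**2. Does the fall mean that she should hurry before all the receptor dies?**

No. Binding stops falling and remains steady from 9 to 21 hours, whereas ongoing inactivation of the whole population would carry it toward zero. A slow move to lower affinity is one unproven explanation, and she can use the plateau without knowing the cause.

**3. How should she obtain the Kd?**

She should confirm the timing by measuring specific binding with roughly 10 nM NMS at 20 minutes and 1, 3, 9, 15, and 21 hours. She should then incubate all twelve concentrations for 15 hours and fit those readings, expecting a Kd near 10 nM.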